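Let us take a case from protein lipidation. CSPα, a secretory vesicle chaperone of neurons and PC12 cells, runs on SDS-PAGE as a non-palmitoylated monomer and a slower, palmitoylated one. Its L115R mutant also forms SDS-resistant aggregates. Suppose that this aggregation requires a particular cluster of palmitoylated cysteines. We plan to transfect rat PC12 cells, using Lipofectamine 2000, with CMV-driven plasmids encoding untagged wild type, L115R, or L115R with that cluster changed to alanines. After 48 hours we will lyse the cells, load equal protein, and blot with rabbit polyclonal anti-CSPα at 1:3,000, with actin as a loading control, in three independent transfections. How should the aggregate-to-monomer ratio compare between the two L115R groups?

We expect L115R to give high-molecular-weight, SDS-resistant bands as well as monomer. If aggregation requires the palmitoylated cluster, replacing those cysteines with alanines should remove most of that material and leave the protein as monomer, probably running faster because it carries less palmitate.

Since our constructs are untagged, we should ask how much the cells' own CSPα matters. It will add mainly to the palmitoylated monomer band, lowering the measured ratio wherever aggregates are present. However, both groups have the same endogenous background, CMV-driven expression is strong, and normal CSPα forms little SDS-resistant aggregate by itself. It can therefore neither hide the L115R aggregates nor supply them in the alanine mutant. Any endogenous protein drawn into L115R aggregates would only add to the contrast.

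We divide the aggregate signal by the sum of both monomer bands in each lane and compare across the three transfections. The ratio should be high for L115R and much lower for L115R with the cluster replaced, approaching the wild-type value.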